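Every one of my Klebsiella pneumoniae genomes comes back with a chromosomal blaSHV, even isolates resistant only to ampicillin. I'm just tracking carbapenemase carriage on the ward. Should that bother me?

Not at all. Chromosomal blaSHV is a normal part of K. pneumoniae and explains its intrinsic ampicillin resistance. The usual variants, such as SHV-1 and SHV-11, aren't carbapenemases, so leave them out of your carriage count and carry on tracking KPC, NDM, OXA-48-like, VIM and IMP.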